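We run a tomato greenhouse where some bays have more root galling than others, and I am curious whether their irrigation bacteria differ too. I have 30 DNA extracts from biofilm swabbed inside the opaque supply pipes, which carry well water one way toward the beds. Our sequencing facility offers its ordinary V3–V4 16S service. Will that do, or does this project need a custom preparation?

Use the ordinary V3–V4 service. Send an unused swab through extraction as a blank, and have every sample prepared the same way, because changing primers can shift a profile considerably.

A custom preparation earns its cost when the DNA comes from plant tissue, where chloroplast and mitochondrial rRNA genes can take nearly all the reads. Your swabs come from dark pipes carrying well water that has not yet reached a plant. There is no mass of tomato DNA in them to suppress.

When the data arrive, classify the reads, review the blank for contaminants and make sure the rarefaction curves level off. Compare bays at equal depth, for example with weighted UniFrac and PERMANOVA, allowing for swabs that share a pipe. Any link to galling will be an association only.

If you later extract the galls themselves, begin with a small run using 799F/1193R and size selection, and add tomato-matched blocking oligos with 3′ C3 spacers if organelles still dominate. Reports on that approach are inconsistent, so you would need to confirm it on your roots.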